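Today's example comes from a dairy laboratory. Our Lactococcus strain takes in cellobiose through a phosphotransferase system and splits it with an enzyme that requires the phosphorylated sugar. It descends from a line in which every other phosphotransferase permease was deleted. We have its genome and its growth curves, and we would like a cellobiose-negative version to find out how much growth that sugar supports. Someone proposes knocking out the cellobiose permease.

Would I agree? Yes. Removing a permease can fail when a related system imports and phosphorylates the same sugar, and that is when you target a pathway-specific enzyme. But remember this strain's ancestry. There is no related system left to supply phosphorylated cellobiose.

So delete the permease in frame. Follow washed parent and mutant cells for about three days in defined medium with cellobiose, with glucose, and with no sugar. Confirm that glucose growth is normal and that putting the gene back restores cellobiose growth. Then read the difference on cellobiose as the growth that sugar supports.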